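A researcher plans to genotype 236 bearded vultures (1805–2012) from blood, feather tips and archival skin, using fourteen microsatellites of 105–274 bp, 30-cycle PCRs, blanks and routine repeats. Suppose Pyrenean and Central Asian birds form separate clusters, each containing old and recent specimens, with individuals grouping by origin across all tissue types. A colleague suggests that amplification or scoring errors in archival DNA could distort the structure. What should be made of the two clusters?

Degraded DNA can cause allelic dropout and false alleles, especially at longer loci. To create two clusters, however, those errors would have to differ systematically between the regions, for instance if one were represented only by old skins. Here both clusters contain old and recent birds, and individuals group by origin whether the DNA came from blood, feathers or skin. An artefact of degradation would tend to group them by age or tissue. Blanks and repeats provide further protection, and residual errors might slightly lower heterozygosity or blur assignments without generating this geographic pattern.

The two clusters should be accepted as real genetic differentiation between Pyrenean and Central Asian bearded vultures.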